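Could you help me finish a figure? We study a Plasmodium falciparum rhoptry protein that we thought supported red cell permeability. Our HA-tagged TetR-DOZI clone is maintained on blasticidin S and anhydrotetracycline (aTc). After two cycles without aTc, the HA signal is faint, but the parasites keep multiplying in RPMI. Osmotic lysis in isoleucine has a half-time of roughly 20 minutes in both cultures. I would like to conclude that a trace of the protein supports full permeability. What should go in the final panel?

A TetR-DOZI clone can have defective transport while it is still on aTc and multiplying well. Translation may be only partly restored, the tag may interfere, or selection may have reduced permeability. Your matching half-times could thus come from two impaired cultures, so the panel needs the unmodified parent. Nobody knows how common this is across genes, and only that comparison will tell you about yours.

1. Grow the clone for about four weeks without blasticidin S, keeping aTc present. The selection itself can suppress permeability.

2. Run parent and clone together, each with and without aTc, at matched stages and in independent repeats. Plot P = 1/half-time for all four conditions.

3. Work out the baseline first: B = P(clone, +aTc)/P(parent, +aTc). Then find the withdrawal effect: W = P(clone, −aTc)/P(clone, +aTc). If the parent is unaffected by aTc, B × W tells you how much normal permeability remains. Show confidence intervals for all three.

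4. Blot both lines with an antibody to the native protein. HA staining cannot reveal whether your starting level was already below the parent's.

5. Let B decide the wording. If it is low, write that the clone has reduced permeability and that further depletion caused no detectable change. If it is near one, your original comparison stands, although redundancy or lack of involvement would explain it as well as a sufficient trace would.

6. Follow up a low baseline with independent clones, a tag-only line and an aTc titration. Failure to recover at higher doses settles little, as toxicity may intervene first.

7. Test the protein's role with a knockout, made inducible if needed, and measure paralogue transcripts, which can rise sharply during prolonged knockdown. If you have an allele-specific inhibitor, continued sensitivity after washout points to a contribution from leftover protein.

Please do not cite growth in RPMI as evidence of full permeability. Its abundant nutrients can conceal a large uptake defect.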